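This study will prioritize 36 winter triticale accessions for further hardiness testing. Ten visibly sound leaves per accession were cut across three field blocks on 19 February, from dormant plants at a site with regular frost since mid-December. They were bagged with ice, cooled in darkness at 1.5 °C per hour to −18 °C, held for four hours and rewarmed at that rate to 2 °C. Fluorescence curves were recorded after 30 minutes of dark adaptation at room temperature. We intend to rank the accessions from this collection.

**Suitability of the material.** Leaf fluorescence is an unreliable guide to triticale survival when plants have only just hardened or have never met natural frost. These leaves were taken after about two months of frost and before spring growth. That concern does not apply, and the analysis will proceed on the existing collection.

**Step 1.** We will extract initial fluorescence (Fo), fluorescence at 300 µs (F300) and 2 ms (FJ), and maximum fluorescence (Fm) from each curve.

**Step 2.** For every leaf, we will calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).

**Step 3.** We will derive four indicators and average them by accession.

- Trapping is TRo/CS = φPo × Fo.
- Electron transport is ETo/CS = φPo × (1 − VJ) × Fo.
- Reaction-center density is expressed as both RC/CSo = φPo × (VJ/Mo) × Fo and RC/CSm = φPo × (VJ/Mo) × Fm.

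**Step 4.** As routine quality control, we will confirm that all four correlate negatively across accessions with dissipation, DIo/CS = Fo − TRo/CS, as expected for acclimated material.

**Step 5.** We will then check that they correlate positively with ETo/RC = (Mo/VJ)(1 − VJ), usually above about 0.7. An absent relationship will be noted as a warning of field damage, but will not by itself disqualify the run.

**Step 6.** We will rank accessions on the four indicators, with higher values indicating greater hardiness, and report variation among blocks.

**Interpretation.** The quality checks were developed retrospectively, and support for the assay comes from a narrow range of growing conditions. Leading accessions will therefore go on to the usual whole-plant regrowth tests. No additional collection or adjustment for sampling date is planned.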